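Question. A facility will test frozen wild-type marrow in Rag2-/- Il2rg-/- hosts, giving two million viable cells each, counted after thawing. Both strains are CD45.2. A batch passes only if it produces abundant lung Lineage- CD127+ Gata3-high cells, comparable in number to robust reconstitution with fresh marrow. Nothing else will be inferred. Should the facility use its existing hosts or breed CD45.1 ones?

Model answer. Cell death during freezing might seem to threaten the dose, but viable cells are counted after thawing.

Graft and recipient are indistinguishable here, and in such designs anything left in the recipient inflates apparent output. These hosts can retain a few Gata3-high Lineage- CD127+ lung cells lacking ST2 and CD25. Detection varies between laboratories, so anyone interpreting a sparse population should check untransplanted hosts and require both markers.

To change a conclusion, however, the residue must be a substantial part of the signal. This test accepts only abundant reconstitution. A small host population may well be present, but it cannot lift a failed graft to that level, and a sparse population fails whatever its origin. Breeding congenic mice would not change the decision, so the facility should use its existing hosts.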